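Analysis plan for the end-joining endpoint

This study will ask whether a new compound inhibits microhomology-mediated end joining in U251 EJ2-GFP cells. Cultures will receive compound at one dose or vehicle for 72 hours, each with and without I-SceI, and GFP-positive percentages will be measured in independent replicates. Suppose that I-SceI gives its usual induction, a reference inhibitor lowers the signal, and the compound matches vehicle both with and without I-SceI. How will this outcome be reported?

GFP-positive counts in this assay come from repair of the I-SceI break, together with whatever fluorescence the cells show without cutting. An unchanged total is ambiguous when treatment increases the latter contribution, as birabresib does in this cell line, because the increase can compensate for fewer repair events.

In the outcome specified here, compound and vehicle agree in the cultures lacking nuclease, at the same dose and duration as the main assay. There is thus no added background to offset a decrease, and the standard comparison is valid.

The analysis will compare compound with vehicle among the I-SceI-transfected cultures, using the same GFP gate and the routine transfection normalization. The compound-to-vehicle ratio will be calculated for each independent replicate and summarized with a confidence interval. Values from the cultures without nuclease and from the reference inhibitor will be presented alongside it. No change to a plasmid assay is called for.

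The result will be reported as no detectable inhibition of microhomology-mediated end joining in U251 EJ2-GFP cells at the tested dose over 72 hours.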